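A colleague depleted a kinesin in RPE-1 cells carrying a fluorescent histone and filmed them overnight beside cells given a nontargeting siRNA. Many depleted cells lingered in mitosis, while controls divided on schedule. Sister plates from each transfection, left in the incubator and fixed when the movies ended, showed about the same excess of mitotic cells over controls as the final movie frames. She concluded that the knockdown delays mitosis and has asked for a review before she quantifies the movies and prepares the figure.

Her reading is sound, and she can proceed with the ordinary comparison.

An arrest seen in fluorescence movies can mislead when a treatment makes cells more vulnerable to imaging. Treated cells then stall under an exposure that controls tolerate, and matching the settings offers no protection. That concern applies when the defect has been seen only in filmed cells. Here the sister plates show an excess of similar size in cells that were never filmed, so the accumulation does not depend on the microscope. No further imaging controls are called for.

I would finish the analysis as follows.

1. Hide the treatment labels, and include every cell that enters mitosis within a window chosen in advance. This keeps striking cells from being picked preferentially.

2. Record the time from nuclear envelope breakdown to anaphase. Keep cells still in mitosis at the last frame as censored observations, since dropping them would understate the delay. Record death and exit without division separately.

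3. Choose a cutoff, such as 60 minutes, and make sure the entry window allows that much follow-up. For each transfection, calculate the fraction reaching anaphase by the cutoff in each group.

4. Subtract the knockdown fraction from the control fraction. Report the mean difference across independent transfections with a t-based confidence interval, using the standard deviation of the differences divided by the square root of their number as the standard error.

5. Plot cumulative anaphase entry against time, and show the individual transfections so readers can see whether they agree. Put the fixed-cell counts in the next panel.

6. Include the usual evidence of depletion and specificity, such as a blot and a second siRNA or a rescue, before assigning the effect to the kinesin itself.

The legend can state that the knockdown delays mitosis, and she can use the movies to describe what the chromosomes do during the delay.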